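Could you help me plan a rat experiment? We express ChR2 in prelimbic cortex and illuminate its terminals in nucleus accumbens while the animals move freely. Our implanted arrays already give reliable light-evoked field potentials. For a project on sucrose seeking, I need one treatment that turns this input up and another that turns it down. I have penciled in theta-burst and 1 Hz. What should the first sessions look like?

An evoked field potential sums currents from the cells your light drives, directly or synaptically, so it reflects excitability and drift as well as synaptic strength. Your first sessions should establish whether either treatment moves it beyond drift.

Both slice recipes work in some living preparations, but laboratories report mixed outcomes. With cortical illumination of the awake mouse orbitofrontal–dorsomedial striatal pathway, limited evidence suggests that theta-burst and 5 Hz do almost nothing, while minutes of 60 Hz cause strong depression. Your species, pathway and stimulation site differ, so assume neither outcome.

1. Assign rats to theta-burst, 1 Hz, a sustained faster train, or time-matched test pulses alone. Check evoked spiking, because ChR2 follows high rates poorly.
2. Probe at 0.2 Hz for 30 minutes before and after treatment.
3. Convert peak-to-peak amplitudes to percent of baseline, and average channels within each rat.
4. Subtract the control change and calculate a confidence interval across rats.

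Take only treatments that demonstrably shift the response into the sucrose project.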